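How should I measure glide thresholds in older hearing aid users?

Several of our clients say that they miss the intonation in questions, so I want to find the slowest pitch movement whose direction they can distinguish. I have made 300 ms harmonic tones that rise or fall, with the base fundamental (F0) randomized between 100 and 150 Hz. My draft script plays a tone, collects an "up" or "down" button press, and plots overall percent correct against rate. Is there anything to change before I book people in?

Best answer: Change the trial itself. People partly answer "up" because a tone is high and "down" because it is low. Randomizing F0 makes that strategy useless, but they keep using it, and accuracy for each direction can swing by tens of percentage points. Steep falls start high, so they may actually get more wrong answers than moderate ones. A constant bias term cannot describe this.

An odd-one-out trial largely removes the problem:

1. Draw one base from 100–150 Hz per trial. Make a rise and a fall that both span base to base × 2^(0.3 × rate), with rate in octaves/s.
2. Pick either at random as the reference. Follow it with its copy and its reversal in random order, with 300 ms gaps, and ask which differed from the first. Vary levels by only ±3 dB, since a conspicuous level attracts choices.
3. Train at 11 octaves/s until 16 of 20 answers are right. After several failed blocks, try 21, and stop if that fails too.
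4. Shuffle doubling rates from 0.17 to 11 octaves/s, with ten trials per rate and direction. Then adjust the range around each person's transition.
5. Fit separate Weibull curves against log rate for rising and falling targets, weighted by trial count. Allow loose asymptotes, such as Gaussian priors of 50 ± 10% for the floor and 0 ± 30% for lapses.
6. Convert the fitted proportions to d′ = z(P_rising) + z(P_falling), where z is the inverse normal distribution function. Report the rate at d′ = 0.77, stating that convention. Curves that never cross are unmeasurable.

The evidence is limited and may not transfer fully to your clients, so plot each direction against base F0 and rate. Opposite F0 slopes or worsening steep falls mean that height is intruding. Also, spotting a difference does not prove that someone hears direction. If naming it matters, keep up/down with those plots and the same low criterion.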